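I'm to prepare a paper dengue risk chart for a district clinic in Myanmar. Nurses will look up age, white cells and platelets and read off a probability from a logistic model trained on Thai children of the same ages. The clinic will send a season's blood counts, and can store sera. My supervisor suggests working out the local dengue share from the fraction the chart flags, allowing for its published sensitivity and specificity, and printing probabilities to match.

That calculation is confusion-matrix inversion. It overshoots slightly more than expectation-maximisation, which itself typically inflates prevalence by around a fifth. Averaging the chart's probabilities would carry less bias, yet could still be badly wrong for this clinic.

I need the sera tested, for all the children scored, as prevalence obtained that way usually helps calibration. With confirmed prevalence π and training prevalence t, I'll multiply each cell's odds by π(1 − t)/[t(1 − π)]. Then I'll compare both charts on held-out children, deriving π from the rest, and print the revised one only if its deviance is lower.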